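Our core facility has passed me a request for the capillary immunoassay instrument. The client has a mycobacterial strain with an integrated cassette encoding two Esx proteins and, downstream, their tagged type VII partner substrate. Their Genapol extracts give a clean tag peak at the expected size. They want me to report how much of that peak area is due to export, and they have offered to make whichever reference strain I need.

My answer will depend mostly on what I use as the baseline. I could ask for a secretion motif mutant, but such a protein can be missing from the medium and still be extracted at about the normal level. Subtracting its peak would then erase nearly everything. Using capillaries changes nothing, because the problem is already in the extract.

I will ask for the same cassette at the same site, minus both esx genes. The promoter must stay, as must the substrate's ribosome-binding site, coding region, motif and tag.

From both strains, I need matched amounts of whole cells, supernatant, extract and extracted pellet. I will also measure a cytosolic protein for lysis and an endogenous surface protein for extraction. Only if the deletion gives a solid cellular peak, with none in supernatant or extract, will I use it as the baseline.

I know of only qualitative support from a single protein, so it could fail here. A lingering extract peak might mean compensation by other esx copies, pair-independent export or nonspecific extraction. I would then request a mutant of the relevant secretion system.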